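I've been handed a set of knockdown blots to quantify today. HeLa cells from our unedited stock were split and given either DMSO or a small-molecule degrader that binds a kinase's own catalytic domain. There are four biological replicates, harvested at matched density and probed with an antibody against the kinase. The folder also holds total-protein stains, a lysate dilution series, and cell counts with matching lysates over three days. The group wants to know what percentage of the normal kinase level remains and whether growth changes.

Before dividing treated by control, I should be sure that the control represents normal. That can fail when a knockdown is built by inserting a tag, ribozyme or replacement promoter at the gene. The insertion may shift expression before any treatment, so a large fall can end close to the wild-type level. In that case I would need the unmodified parent, measured with an assay independent of the tag.

Here the cells are unedited, and the compound acts on the native protein. Nothing has been inserted that could move the starting level. The DMSO lanes already show the parental cells, so the ordinary comparison answers the question and I will go ahead with it.

1. I'll use the dilution series to confirm that the bands fall within the linear range, and choose an unsaturated exposure.

2. I'll subtract local background from each kinase band and divide by the total-protein signal for its lane.

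3. For each replicate and time point, I'll calculate r = normalised degrader signal / normalised DMSO signal. The percentage remaining is 100 × r, and the percentage lost is 100 × (1 − r).

4. I'll average the four log ratios at each time, calculate a 95% t interval with three degrees of freedom, and transform back. Any band too faint to quantify will be reported as an upper limit.

5. I'll fit log cell count against time over the exponential phase, then compare degrader and DMSO growth rates, paired by replicate.

6. I'll put the protein and growth time courses side by side, so the group can see whether depletion lasted throughout the counts.

My summary will give the remaining kinase as a percentage of its normal level in these cells. If growth slows, I'll report that as an effect of the degrader. If growth holds, I'll say that the cells tolerated this much depletion for three days, bearing in mind that the residual kinase may still be doing a necessary job.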